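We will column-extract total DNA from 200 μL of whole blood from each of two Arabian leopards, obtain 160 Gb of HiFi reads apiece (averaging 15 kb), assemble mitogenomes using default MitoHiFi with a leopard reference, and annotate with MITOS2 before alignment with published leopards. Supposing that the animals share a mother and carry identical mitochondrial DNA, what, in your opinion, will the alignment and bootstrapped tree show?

I start with what MitoHiFi responds to: reads resembling the reference, wherever they originated. Leopards carry large nuclear insertions of mitochondrial DNA, and blood DNA is overwhelmingly nuclear, so could those copies supply part of my assembly?

At 160 Gb, I expect roughly 65-fold nuclear coverage. Assuming roughly a hundred mitogenomes per leukocyte, mitochondrial coverage could reach thousands-fold. Unbroken circles and short fragments will be lost during library preparation, but even a tenfold loss leaves plenty. More importantly, the large, old Panthera insertion differs from true mitochondrial DNA by several percent, far above HiFi error, so it should assemble separately. Nuclear flanks, broken reading frames and failure to circularise further distinguish such copies. I therefore think a mosaic is unlikely.

If genuine mitochondrial reads were absent, I would expect a failed or incomplete assembly, disrupted genes, or an oddly long branch outside the leopards. Agreement between siblings would not exclude that, since they share nuclear copies too, but intact genes and continuous read support around the circle would make it very unlikely.

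I also wonder about control-region repeats, whose consensus lengths can differ between assemblies. These would mostly add local gaps, with little effect on the tree.

So I expect two mitogenomes of about 17 kb that align identically, apart from possible repeat or homopolymer length differences. The animals should sit together on zero or near-zero terminal branches, with high bootstrap support, probably near African leopards. If published Arabian sequences share their haplotype, they will form an unresolved cluster with those instead of an exclusive pair.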